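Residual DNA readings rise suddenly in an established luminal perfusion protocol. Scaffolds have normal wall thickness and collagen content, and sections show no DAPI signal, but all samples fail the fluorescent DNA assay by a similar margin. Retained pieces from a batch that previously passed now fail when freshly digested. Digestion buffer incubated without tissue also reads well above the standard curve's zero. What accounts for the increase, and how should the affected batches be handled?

The increase is almost certainly background from the digestion buffer, since it reads high without tissue. Either a component is contaminated with nucleic acid, or something in it fluoresces or interacts with the dye.

Test the enzyme, water and buffer stocks separately, with and without dye, starting with anything recently replaced. Signal without dye means autofluorescence, while signal removed by DNase means DNA (inactivate the protease and supply excess magnesium first).

Hold the affected batches without further decellularization. Digest new pieces using fresh reagents, alongside a tissue-free blank, a DNA spike and the previously passing material, with standards in matching buffer. Release batches that pass once those controls behave, rather than subtracting the blank from the old results.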